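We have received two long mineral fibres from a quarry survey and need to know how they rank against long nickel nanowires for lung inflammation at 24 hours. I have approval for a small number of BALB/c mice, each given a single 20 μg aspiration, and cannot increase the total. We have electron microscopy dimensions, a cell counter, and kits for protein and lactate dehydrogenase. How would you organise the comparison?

The standard approach is to order the fibres by lavage granulocytes, but that can make the most damaging one look mild. Long mineral fibres can congest and thicken the lung, which may stop cells washing out. Your protein and enzyme kits can miss that damage too.

With animals limited, tie off one lung for histology and lavage the other with a reduced volume. Do this throughout, including vehicle, short-fibre and long-fibre controls, and report fibre numbers alongside mass. Note the fluid returned, and calculate granulocytes as total cells times their fraction.

Fix the unwashed lung by instilling 10% formalin. Stain 4 μm sections from each of its lobes with haematoxylin and eosin, then grade infiltrates, early granulomas and interstitial thickening blind, on a scale agreed beforehand.

Rank on the two measures together. If a quarry fibre produces severe lesions with modest counts, present both and leave its position unresolved. Distrust the lavage order if your long control appears only in sections. This bias is too poorly documented to correct numerically.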